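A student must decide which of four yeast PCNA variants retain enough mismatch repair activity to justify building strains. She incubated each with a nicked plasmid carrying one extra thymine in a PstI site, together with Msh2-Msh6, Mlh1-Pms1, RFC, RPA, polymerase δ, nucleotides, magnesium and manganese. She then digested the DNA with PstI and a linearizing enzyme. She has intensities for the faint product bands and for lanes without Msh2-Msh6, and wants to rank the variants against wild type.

The ranking depends on what puts DNA into the product bands, so derive that first.

1. Define the signal as S = 100 × fragments / (fragments + full-length linear DNA).

2. Let R be the percentage of molecules whose site was restored by synthesis. PstI cuts these on both strands.

3. PstI also nicks the insertion-free strand of unrepaired +T sites. If Mlh1-Pms1 has nicked the other strand within about five nucleotides, the molecule usually breaks into the same fragments. Call this percentage B.

4. Polymerase may truly repair some of those molecules. Calling that overlap V gives S = R + B − V.

5. Without polymerase, R and V are zero, so the signal is B, provided nicking continues. Therefore omit only polymerase, keeping Msh2-Msh6 and everything else. Omitting Msh2-Msh6 or Mlh1-Pms1 would remove the nicks and hide B.

6. Subtraction gives S − B = R − V, an approximate and somewhat low estimate of repair. Report S and B alongside it.

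7. PCNA activates Mlh1-Pms1, so B can differ between variants. Run a complete and a polymerase-free tube for each, then calculate relative activity = (S − B) for the variant / (S − B) for wild type.

This pairing matters most. Although B is a small share of the substrate, it can be much of a faint band, so a variant that supports nicking but little synthesis could rank too high. Confirm once that B disappears with endonuclease-dead Mlh1-Pms1.

Finally, R includes strand displacement by polymerase δ that needs no mispair recognition. Msh2-Msh6 can suppress displacement by binding PCNA, so the existing lanes without it may overstate that background and should not be subtracted. Use Msh2-Msh6(F337A), which is defective in mispair binding but still suppresses displacement. Build strains for variants whose corrected signal is reproducible and disappears with F337A.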